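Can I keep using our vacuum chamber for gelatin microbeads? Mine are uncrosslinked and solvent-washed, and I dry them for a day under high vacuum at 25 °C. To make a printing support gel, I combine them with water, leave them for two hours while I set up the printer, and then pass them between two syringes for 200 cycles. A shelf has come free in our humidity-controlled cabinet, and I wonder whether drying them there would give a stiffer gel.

Your beads spend two hours in water before the first stroke, and that settles it. High-vacuum drying slows wetting, which weakens the gel when powder is sheared as soon as it meets water, because the surfaces must hydrate before they can bond. An hour of soaking is enough to remove that disadvantage, and you already allow twice as long. You should expect little difference in stiffness from moving to the cabinet, so carry on with the vacuum chamber and your present mixing routine.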